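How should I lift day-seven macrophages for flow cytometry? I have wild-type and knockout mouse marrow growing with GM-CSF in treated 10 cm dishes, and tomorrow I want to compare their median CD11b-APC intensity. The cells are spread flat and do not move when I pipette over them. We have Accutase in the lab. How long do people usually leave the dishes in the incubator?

Keep the dishes on the bench, use room-temperature Accutase, and stop at ten minutes. Transfer whatever has lifted into cold serum-containing medium, gently scrape the many remaining cells into cold PBS, and combine the two. Longer digestion at 37°C lowers CD11b staining and can still leave about half the cells stuck. Your genotypes might also lose different amounts, distorting the comparison. The short bench treatment keeps CD11b near enzyme-free levels, though that rests on few replicates, so check your antibody on a spare dish scraped after 15 minutes in EDTA on ice.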